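Lagged mutual information is used to find excitatory synapses, by scoring how well one neuron's firing predicts another's next moment. But predicting silence earns points too. Pairs that tend to fire at different times can therefore crowd the top of the ranking, although most are unconnected.

An ion-conductance microscope measures height with a pipette that hovers above the sample. It hovers closer over strongly charged surfaces, so these read too low, and a weakly charged film lying on one seems too thick. In both cases, a second property moves the number and is mistaken for the first.

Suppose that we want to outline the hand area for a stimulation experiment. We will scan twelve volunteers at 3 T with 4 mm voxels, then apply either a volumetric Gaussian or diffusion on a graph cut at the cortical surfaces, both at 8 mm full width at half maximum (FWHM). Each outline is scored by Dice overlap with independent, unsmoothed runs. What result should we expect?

The contenders differ in more than the property on trial, and whenever a score responds to that extra difference, it can decide the ranking. Here Dice corresponds to apparent height, anatomical fidelity to true thickness, and the amount of averaging to charge. An unsmoothed reference tends to penalise blur, so expect the graph method to win, whether or not its boundaries help.

Equal FWHM does not mean equal averaging, because cutting connections leaves fewer neighbours, especially when voxels are as thick as cortex. Ideally, this kernel averages 27 voxels in a volume but nine in a single-voxel sheet. Unlike the misleading neuron pairs, this contribution can't be discarded, so it must be matched. Smooth unit-variance white noise on each subject's grid, and calculate the effective number of voxels averaged, N = 1/output variance. Add a narrower Gaussian with the graph method's median grey matter N, and an unsmoothed analysis. Credit anatomy only for an advantage at matched N, and claim an improved outline only if it also beats no smoothing.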